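A methylation-sensitive digest is meant to distinguish marked DNA from unmarked DNA by cutting only the latter. With Eco72I, however, DNA marked on one strand is still partly cut overnight. Why is unknown, so the digest must be interpreted against standards of known methylation.

A complementation test is meant to distinguish working enzymes from dead ones by whether they restore growth. But bacteria require only traces of biotin, and a nearly dead biotin-pathway enzyme can supply them when plentiful. Both tests go astray because their "inactive" state retains consequential activity.

**Exercise**

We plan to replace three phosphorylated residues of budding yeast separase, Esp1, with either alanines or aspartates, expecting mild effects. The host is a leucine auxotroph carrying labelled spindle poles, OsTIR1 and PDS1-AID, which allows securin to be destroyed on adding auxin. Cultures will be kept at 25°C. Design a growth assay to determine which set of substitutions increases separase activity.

**Solution**

The supposedly inactive state here is the auxin-treated cell. Undegraded securin corresponds to the lingering cleavage or biotin synthesis, and growth may be just as responsive to it.

As it happens, up to about a fifth can remain. Securin is both an activator and an inhibitor of separase, and this amount is probably adequate only as an activator. The degron can thus cause sickness through unrestrained separase. Someone who assumed a shortage would call the rescuing allele stronger when it is weaker, and get the role of phosphorylation backwards.

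Removing the remainder is unhelpful, as both substitutions can worsen pds1Δ. Follow the digest's example and use a known standard:

- Transform the degron strain with centromeric wild-type ESP1 or empty vector.
- Spot serial dilutions with and without 500 µM indole-3-acetic acid, tuning the dose for poor but measurable control growth.
- Check that extra ESP1 worsens growth on auxin. If it rescues or has no effect, do not apply the next step.
- Compare both mutants with wild type, assigning higher activity to worse growth and lower activity to better growth.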